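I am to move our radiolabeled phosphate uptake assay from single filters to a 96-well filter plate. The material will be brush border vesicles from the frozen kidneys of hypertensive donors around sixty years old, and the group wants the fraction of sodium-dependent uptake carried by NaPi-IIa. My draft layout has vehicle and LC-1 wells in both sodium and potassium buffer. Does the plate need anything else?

It needs BAY-767 wells. LC-1 blocks all three SLC34 transporters, and in these vesicles it removes roughly 20–40 percentage points more uptake than NaPi-IIa-selective BAY-767. My draft would likely overstate NaPi-IIa, whatever filters I use.

I'll divide each preparation among vehicle, 100 µM LC-1 and 100 µM BAY-767, all at 1% DMSO, subtract the potassium wells, and express each block as a percentage of sodium-dependent vehicle uptake. Provided BAY-767 stays selective at that dose, it gives my lower bound for NaPi-IIa. LC-1 gives my estimate of total SLC34 activity. I'll report both.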